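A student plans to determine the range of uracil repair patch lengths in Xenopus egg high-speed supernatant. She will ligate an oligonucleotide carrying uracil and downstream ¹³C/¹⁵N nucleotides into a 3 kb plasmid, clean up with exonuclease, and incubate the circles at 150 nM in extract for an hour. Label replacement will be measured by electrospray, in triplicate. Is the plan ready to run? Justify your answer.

Model answer: Dilution by the extract's own dNTPs is no concern, because the label starts in the DNA and its loss is what is measured.

The weaker point is that the substrate will be tested only in the physical state in which its assembly leaves it. Enzymes can handle the same molecule differently in different states, so a limit set by the preparation can pass for a limit of the enzymes, and every replicate will agree.

Here, ligation leaves the circles relaxed. If her downstream sequence is GC-rich, she should expect mostly 2-nt patches and almost nothing longer, and would wrongly conclude that the extract stops there. Its topoisomerases do not erase the influence of the starting state, probably because that state affects which proteins assemble before incision.

The plan is therefore not ready. Relaxed plasmid largely hides long patches in this extract, whereas about two-thirds of patches on negatively supercoiled plasmid exceed 2 nt. After cleanup she should treat half the preparation with DNA gyrase and ATP for about three hours at 37°C, mock-treat the rest, and phenol-extract and precipitate both. She should confirm supercoiling on an intercalator-free or chloroquine gel, then assay the halves side by side. Before stating any limit, she also needs a downstream sequence of lower GC content, which favours longer patches, and a separate 5′-labelled substrate to detect upstream excision.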